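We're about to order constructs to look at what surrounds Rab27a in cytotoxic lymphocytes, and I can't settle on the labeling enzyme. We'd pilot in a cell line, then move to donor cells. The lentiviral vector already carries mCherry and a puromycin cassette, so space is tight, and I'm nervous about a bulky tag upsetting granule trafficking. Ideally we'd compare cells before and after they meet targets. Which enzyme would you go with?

I'd use miniTurbo, fused to the N terminus of Rab27a through a flexible linker, since the C terminus must stay free for prenylation. At about 28 kDa and 0.8 kb, it saves space and labels quickly in cell lines, with less background labeling than TurboID.

TurboID (35 kDa) is the fallback if signal is weak or the fusion is unstable. If size proves limiting, try ultraID (about 20 kDa). APEX2 suits minute-scale snapshots, but needs peroxide, which can kill primary T cells.

For the pilot:

1. Order miniTurbo and TurboID versions with a small epitope tag, plus matching cytosolic enzyme controls. If titer suffers, drop puromycin and sort on mCherry.
2. Keep expression modest, and check colocalization with granzyme B or perforin, granule polarization and CD107a degranulation against untransduced cells.
3. Try 50 to 500 µM biotin for 10, 30 and 60 minutes, and take the shortest pulse that enriches a known effector such as Munc13-4.
4. Titrate again in donor cells early, adding 2 and 16 hours. In expanded T cells, ultraID can need up to 500 µM and hours of labeling, possibly because their own carboxylases compete for biotin. Other ligases may differ, but a pulse that long would average over target engagement and could miss brief changes.
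5. Give resting and engaged cells identical pulses. Add targets to the resting sample at lysis so both contain the same target background.

Standard RPMI contains about 0.8 µM biotin, which can blur your comparison. Keep donor cells in their normal medium anyway, since biotin deprivation can stress T cells, and measure baseline labeling with no-added-biotin controls for both states.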